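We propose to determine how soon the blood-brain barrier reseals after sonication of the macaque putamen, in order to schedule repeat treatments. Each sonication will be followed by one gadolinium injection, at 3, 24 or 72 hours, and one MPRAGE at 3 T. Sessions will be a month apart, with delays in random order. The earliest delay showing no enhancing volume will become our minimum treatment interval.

Carryover of contrast agent is the obvious objection, and the month between sessions answers it. My concern is that the endpoint is the disappearance of a dwindling signal, judged each time from a single picture. Such a signal vanishes from view once it is small relative to the structure around it, which may be well before it reaches zero. Conversely, any marker remaining in the bloodstream supplies a signal that owes nothing to leakage.

As the barrier recovers, enhancement should become fainter, and MPRAGE's pronounced tissue contrast may hide it. The authors could declare closure early and sonicate tissue that is still permeable. Substituting FLASH would address only the background. Its bright vessels could be read as a lingering opening and lengthen the interval needlessly.

I recommend T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE), in which flowing blood loses signal and stationary, gadolinium-containing tissue does not. Specify TR 700 ms, TE about 6.4 ms, 0.5 mm isotropic voxels and 0.1 mmol/kg gadolinium. Choose the injection-to-scan delay from repeated pilot scans and hold it constant.

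The supporting evidence is visual and limited, and other laboratories' results are mixed. Early sessions should therefore include both SPACE and MPRAGE in alternating order, particularly at the later delays. Compare contrast-to-noise against the unsonicated putamen, and verify dark large vessels on SPACE, before deriving a treatment interval from it.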